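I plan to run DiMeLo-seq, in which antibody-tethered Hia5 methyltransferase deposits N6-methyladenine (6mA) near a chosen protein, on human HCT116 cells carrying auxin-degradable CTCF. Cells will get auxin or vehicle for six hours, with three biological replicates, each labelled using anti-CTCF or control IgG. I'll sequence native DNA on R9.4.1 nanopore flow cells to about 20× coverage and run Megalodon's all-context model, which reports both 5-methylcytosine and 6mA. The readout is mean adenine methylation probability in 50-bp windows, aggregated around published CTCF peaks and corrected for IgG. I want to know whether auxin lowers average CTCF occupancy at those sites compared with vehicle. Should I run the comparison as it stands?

Let's see whether anything besides CTCF loss could move that signal. My first thought is the caller, since single-adenine calls on R9.4.1 are noisy and nearby CpG methylation can disturb the current. But your model handles both marks, human DNA has essentially no native 6mA, and the same sequences appear in every sample. Even if auxin shifted CpG methylation within six hours, the resulting miscalls would also appear in the matching IgG sample.

What about depth? Twenty reads would be thin for one site, but you're averaging over thousands. With ten thousand peaks and roughly 25 adenines per window across both strands, each aggregate window draws on millions of calls. Variation between preparations should dominate, and your three replicates measure that.

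Accessibility needs more thought. Stray Hia5 marks open DNA, and removing CTCF lets nucleosomes move into its sites, so the background itself may change with auxin. A vehicle-only IgG control would miss that, but you have IgG in both conditions. Tethered enzyme also prefers exposed DNA, so the signal needn't be strictly proportional to occupancy. Still, that local closing would itself follow from CTCF leaving, so it affects the size of the drop rather than its meaning. You're asking whether occupancy falls, and you don't need an exact percentage for that.

Could CTCF recover during labelling, once the auxin is gone? Permeabilised cells have lost the means to make new protein, so no. Could the degron tag impair binding or antibody recognition? It's present in both arms, and vehicle enrichment over IgG will show directly whether you're detecting bound CTCF. The published peaks were also chosen independently of your data, so their selection won't manufacture a decline.

None of these undermines the comparison you want to make. I'd run it as it stands.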